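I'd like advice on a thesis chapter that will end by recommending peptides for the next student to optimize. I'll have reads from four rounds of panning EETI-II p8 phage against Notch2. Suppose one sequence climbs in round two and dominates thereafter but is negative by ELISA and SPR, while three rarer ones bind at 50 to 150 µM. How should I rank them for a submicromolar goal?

Ranking by affinity alone would drop your dominant sequence, yet such a clone can mature to submicromolar binding. With only one case behind that, don't call it the best parent.

Compare equal inputs of it and unmodified scaffold phage in a single pan, with and without Notch2, titering without amplification. If recovery needs Notch2 and beats the scaffold's, recommend it jointly with the 50 µM binder. If you have no bench time, list it provisionally. Propose diversifying both parents' untouched loops on p8, continuing on p3, and comparing descendants by SPR.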